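Whenever you test different things at one setting, you reward those whose best setting lies nearby. Take peptides, which a mass spectrometer identifies by smashing them into fragments. Certain highly charged ones give weak signals at the default energy and do best at around half of it, probably because an unanchored proton helps them split.

Or take sensors that use short DNA strands to catch small molecules. A strand can bind perfectly well yet give no signal at your screening temperature, probably because temperature changes how it folds. Either way, the setting has helped pick the winner.

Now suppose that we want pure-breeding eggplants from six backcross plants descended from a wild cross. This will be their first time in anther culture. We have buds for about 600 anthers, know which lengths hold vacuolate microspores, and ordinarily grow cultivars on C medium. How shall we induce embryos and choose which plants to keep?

Habit would send six different candidates through one inherited procedure, and any ill matched to it would look incapable. Our plants are the peptides, and the medium is our energy setting. We could get dishes full of callus and throw out good donors.

Here we can't just sweep a knob. We have a second recipe, different in several ways, and we don't know why it helps. But eggplants that make only callus on C can make embryos directly, within a month, on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. So give each plant three dishes of 15 anthers on each medium, which uses 540 anthers. Tally embryos and callus separately, and keep every plant until you've seen both results.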